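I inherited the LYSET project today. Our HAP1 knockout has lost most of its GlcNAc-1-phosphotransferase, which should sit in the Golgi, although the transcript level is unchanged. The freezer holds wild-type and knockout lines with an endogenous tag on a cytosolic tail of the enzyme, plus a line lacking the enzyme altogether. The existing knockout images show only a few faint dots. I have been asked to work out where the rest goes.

My instinct is to use bafilomycin overnight, but that could refill the Golgi by preventing departure. I would then be mapping the drug's effect and might wrongly dismiss lysosomes. The faint images cannot settle things either, since digestion may remove the epitope. Even those dots need checking against the enzyme-null line.

What I need most is a blot of lysosomes obtained without bafilomycin. I'll grow two sets of each genotype, supply dextran-coated magnetite for 24 hours, and follow with a 24-hour chase. One set will spend that last day in E64d, leupeptin and pepstatin A, while the other stays untreated. After detergent-free homogenization, I'll spin out nuclei, run the supernatant through a magnetic column, and examine the captured material for Golgi and ER markers.

I must keep small proteins on the gel and expose for a long time, because tagged stubs might run around 15–20 kDa. I'll express precursor, mature enzyme and fragments relative to LAMP2.

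What would convince me? More enzyme together with fragments in untreated knockout lysosomes would. Mere presence would not, as about a tenth can be there normally. A decrease wouldn't rule out delivery, because even these hydrolase-poor lysosomes can digest protein. That is why I cannot skip the inhibitor set. I'll look for recovery on both blots and costained coverslips, and call the result unresolved if there is none.

I can still run bafilomycin separately to see whether fragments decline. Since blocking either transport or digestion would do that, I'll read it alongside Golgi and lysosomal fluorescence, each divided by whole-cell signal. The exit block is only inferred from localization, and it may be weak in our cells.

Finally, site-1 protease normally cleaves this enzyme. I'll inhibit it and repeat the isolation to learn whether delivery requires cleavage.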